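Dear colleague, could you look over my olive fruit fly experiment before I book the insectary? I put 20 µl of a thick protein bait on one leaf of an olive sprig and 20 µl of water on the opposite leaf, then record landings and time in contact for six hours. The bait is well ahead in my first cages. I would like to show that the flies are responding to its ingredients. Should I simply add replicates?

Change the comparison first. Flies may investigate any moist, lasting blob, so even a foodless one could beat water handsomely.

Heat agar in water alone, starting at 1–2%, and check that set 20 µl droplets last six hours. Run cages of bait against agar and others of agar against water, randomising sides. The latter measure the blank's appeal, which needs checking because the evidence comes from another fly species.

Compare landings and contact time within cages, separately for each pairing. If agar beats water and your bait does not beat agar, attraction to the ingredients remains unproven.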